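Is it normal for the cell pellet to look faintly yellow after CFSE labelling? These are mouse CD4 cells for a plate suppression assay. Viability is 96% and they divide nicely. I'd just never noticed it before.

Yes, that's normal. CFSE is converted to a fluorescein dye inside the cells, and once they're packed into a pellet there is often enough to see as a yellow or yellow-green tint. It's more obvious with a bigger pellet or after washing in PBS without phenol red, which may be why you've only just noticed it. With 96% viability and good division, there's no sign of overlabelling, so carry on with the assay as usual.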